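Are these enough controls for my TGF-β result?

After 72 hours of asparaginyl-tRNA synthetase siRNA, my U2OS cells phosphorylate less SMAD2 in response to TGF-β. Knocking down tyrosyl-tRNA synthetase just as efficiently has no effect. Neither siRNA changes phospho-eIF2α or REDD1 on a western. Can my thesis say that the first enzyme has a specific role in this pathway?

Best answer: People commonly take those westerns as proof of intact translation, but after days of knockdown they can miss a loss of roughly two thirds. Equal knockdown efficiency does not guarantee equal translation either.

Measure two-hour [³⁵S]methionine/cysteine incorporation for both knockdowns at 72 hours. From acid-precipitable counts per cell, calculate (knockdown − background)/(non-targeting − background), using cycloheximide-blocked cells as background.

If incorporation drops, match the drop for 72 hours with cycloheximide, and separately lactimidomycin, replacing drug and medium daily. Should phosphorylated over total SMAD2 fall too, reduced translation could explain your result.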